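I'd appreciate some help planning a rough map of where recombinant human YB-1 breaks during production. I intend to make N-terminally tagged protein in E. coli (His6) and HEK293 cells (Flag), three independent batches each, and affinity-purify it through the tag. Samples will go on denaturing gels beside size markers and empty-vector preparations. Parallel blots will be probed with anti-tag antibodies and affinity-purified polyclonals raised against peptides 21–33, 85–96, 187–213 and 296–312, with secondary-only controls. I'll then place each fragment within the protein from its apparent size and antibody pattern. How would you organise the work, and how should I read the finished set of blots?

Purifying through an N-terminal tag mainly recovers a nested series of fragments that share a starting point and end at different places. As they shorten, they should lose the 296–312 signal first, then 187–213, then 85–96 and finally 21–33, while retaining the tag.

Could an antibody bind elsewhere in YB-1 and misplace a fragment? The C-terminal half does contain repeated basic and acidic stretches, but affinity-purified peptide antibodies should strongly favour their own sequence. To mislead you, off-target binding would also have to produce a pattern consistent with the fragment's size, its tag and the other three antibodies. A short tagged fragment reacting with 296–312 but not 187–213 would stand out immediately. For a rough map, that redundancy is enough.

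Process all batches alike, keeping them cold with protease inhibitors. Run equal aliquots on matched gradient gels, with markers and empty-vector material on each, and take short and long exposures. Tabulate every band's apparent size and its reactivity with the five antibodies, using the full-length band as each antibody's positive reference. Intact YB-1 is about 36 kDa but runs near 50 kDa, so use size to order fragments and let the epitopes set the boundaries.

Keep bands that recur across batches and are absent from the controls, and map each host separately. A tagged fragment positive through 187–213 but lacking 296–312 ends roughly between residues 213 and 312. One positive through 85–96 ends roughly between 96 and 213, and one with only 21–33 ends roughly between 33 and 96. Untagged bands carrying later epitopes are probably internal or C-terminal pieces that co-purified or arose after purification. Read this way, the blots will give you a sound regional map, with each break lying between the last epitope retained and the end of the first one lost.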